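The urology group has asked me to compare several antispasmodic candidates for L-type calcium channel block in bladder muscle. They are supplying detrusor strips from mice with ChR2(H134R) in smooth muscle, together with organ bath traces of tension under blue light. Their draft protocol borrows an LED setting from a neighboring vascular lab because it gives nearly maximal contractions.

That setting could hide a good blocker, since brightly lit ChR2 apparently supplies enough calcium to bypass L-type channels. The evidence comes from arteries, so bladder needs its own calibration. I will record tension across 0.01 to 7 mW/mm², with and without 1 µM nifedipine, checking that this dose suppresses KCl contraction almost entirely. Then I will compare candidates only at intensities where nifedipine removes at least 95% of the light response, accepting weaker contractions. Strong light can also alkalinize these cells, so exceeding 0.1 mW/mm² requires an intracellular pH check.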